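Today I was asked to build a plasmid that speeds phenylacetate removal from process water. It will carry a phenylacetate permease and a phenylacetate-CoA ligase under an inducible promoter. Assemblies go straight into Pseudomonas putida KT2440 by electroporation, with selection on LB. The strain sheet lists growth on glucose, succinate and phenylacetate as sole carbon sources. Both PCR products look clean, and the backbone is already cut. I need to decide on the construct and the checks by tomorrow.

I should build the two-gene plasmid as requested and screen it in the normal way.

Pairing an importer with a CoA ligase would worry me if the host had no use for the thioester, as with benzoyl-CoA in E. coli. There, basal expression and traces of acid in rich medium seem able to sequester enough CoA to prevent cloning. I would then include a consuming enzyme from the start, even an inefficient one.

But this strain lives on phenylacetate, and its route for doing so runs through phenylacetyl-CoA. The chromosome already encodes the enzymes that process my ligase's product and return the CoA. Since the assembly goes directly into this host, there is no intermediate cloning strain to consider. Another downstream gene would add work without supplying anything missing.

Tomorrow I will assemble the fragments, electroporate alongside a backbone-only control, and select without inducer. I will sequence a handful of positive colonies, assay ligase activity, and compare phenylacetate removal with that of the empty-vector strain.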